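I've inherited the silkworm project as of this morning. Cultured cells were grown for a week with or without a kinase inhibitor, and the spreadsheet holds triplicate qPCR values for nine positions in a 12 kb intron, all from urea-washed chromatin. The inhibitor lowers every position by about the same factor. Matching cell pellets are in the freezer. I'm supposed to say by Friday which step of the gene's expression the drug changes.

My instinct says initiation, since faster splicing should pull the ratio down at the 3' end. But that assumes everything on chromatin is nascent. Excised lariats could stay there, and slow 5'-to-3' degradation would leave enough 3' signal to erase the slope. That is unlikely in long mammalian introns, but I can't assume the same of insects.

So I'll tile total RNA from the pellets, calibrate against genomic DNA, and plot the untreated profile before dividing anything. If it declines, degradation outpaces elongation, and a rising drug/control total ratio would suggest slower splicing. If it climbs, that same rise would suggest faster splicing.

Then I'll fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + fx/kd], for position x in length L. I want the changes in initiation F and splicing ks, plus one chromatin retention f shared across conditions (f = 1 in total RNA). Elongation speed v needs independent data. I'll vary the baseline rates and test whether a drop in lariat degradation speed kd fits instead.

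Evidence for retention is thin and indirect, so I'll also predict chromatin from total RNA with f = 0 and look for a predicted decline that my data lack.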